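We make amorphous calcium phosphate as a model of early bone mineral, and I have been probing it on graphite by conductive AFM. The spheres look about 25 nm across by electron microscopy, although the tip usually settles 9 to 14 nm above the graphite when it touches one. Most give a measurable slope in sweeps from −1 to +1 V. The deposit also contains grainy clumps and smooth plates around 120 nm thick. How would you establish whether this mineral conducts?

Your sphere measurements cannot settle this yet. The gap that matters is 9 to 14 nm, whatever the diameter, and leakage between tip and substrate can resemble conduction out to about 20 nm. Its mechanism is uncertain, but it reaches well past ordinary tunnelling and can survive drying. The evidence across labs is mixed, with limits of just a few nanometres in some places, so the heart of the plan is finding your instrument's limit.

1. Put vaterite particles, which insulate, and gold particles on separate pieces of your graphite. Cover heights from below your spheres up to your plates. Dry these and the mineral under vacuum overnight, then work in dry gas with one tip type and fixed settings.

2. Take roughly 100 sweeps on exposed graphite to learn the largest conductance you can register.

3. Find targets by non-contact imaging, and retract between them. Log h = z(tip in contact) − z(graphite) with every sweep.

4. Extract G = dI/dV around zero volts, and overlay G versus h for the mineral and both references.

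5. Mark the height beyond which vaterite gives only noise but gold remains strongly conducting. Attribute a slope to calcium phosphate only beyond that mark. Persistent current through tall vaterite suggests adsorbed water or dirt, which you should address first.

6. If the spheres fall short, move to the smooth plates, after confirming that they are the same mineral and look continuous in topography. Skip the grainy clumps, where poor contact between spheres could hide real conduction.

When you write up, describe any current below the mark as observed but indistinguishable from leakage. It does not show that the spheres insulate, either. Conducting plates would make conduction in single spheres more plausible without demonstrating it. Even a clear positive will not tell you the absolute conductivity or whether ions or electrons carry the charge.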